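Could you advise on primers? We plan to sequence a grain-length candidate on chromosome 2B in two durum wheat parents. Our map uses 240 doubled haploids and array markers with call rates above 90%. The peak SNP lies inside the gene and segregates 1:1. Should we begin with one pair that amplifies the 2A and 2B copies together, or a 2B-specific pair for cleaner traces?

Residual heterozygosity is a common worry when scoring a peak marker, but doubled haploids dispose of that. I am more interested in how you know that both parents have the gene. When a target has a near twin elsewhere in the genome, an assay may keep giving a signal after the target has gone, while more selective assays fall silent and are filtered out.

Your SNP could be reading 2A in a parent that lacks this part of 2B. Specific primers would then give an empty lane, which you would probably blame on the PCR. That is only a suspicion in durum, but in oilseed rape a marker with contrasting parental calls and 1:1 segregation can lie within a segment missing from one parent, apparently because it reads the homoeologue.

So take the shared pair. Before ordering it, restore the rejected markers, sort them by physical position, and look for neighbours failing together in one parent and the same half of the lines. Place the primers around bases that distinguish 2A from 2B, expect a band from each parent, and Sanger sequence both. Double peaks at those bases indicate both copies, whereas A-only peaks suggest loss of B. Move to specific primers once both parents show both copies.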